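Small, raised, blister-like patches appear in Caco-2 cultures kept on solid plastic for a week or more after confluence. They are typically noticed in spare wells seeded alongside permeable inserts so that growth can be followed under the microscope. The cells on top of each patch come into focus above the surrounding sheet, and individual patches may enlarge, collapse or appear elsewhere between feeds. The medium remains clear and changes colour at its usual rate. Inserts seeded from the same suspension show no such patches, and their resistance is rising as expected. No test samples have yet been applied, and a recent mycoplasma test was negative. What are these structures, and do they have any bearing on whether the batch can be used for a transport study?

These are almost certainly domes, a normal feature of differentiating Caco-2 cells, and they are no reason to reject the batch.

After confluence, the cells polarise, form tight junctions and pump ions from the apical to the basal side, with water following. On solid plastic the fluid cannot escape, so it lifts the sheet into a blister, which is why the top focuses above the surrounding cells. Domes collapse when the seal briefly gives way, and they form again as pumping continues. On inserts, the fluid drains through the pores, so none are expected.

They are mildly encouraging, because they require both active transport and a reasonably tight barrier. Their number varies with clone, passage and feeding, however, so the inserts should still qualify on the usual criteria:

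1. Continue feeding every two to three days until about day 21, with a final feed the day before the experiment.
2. Confirm that resistance has levelled off within the laboratory's normal range. Subtract a cell-free insert and multiply by membrane area. A minimum of around 250 to 300 Ω·cm² is common, although values differ widely between laboratories. Always read at the same temperature, since cooling raises resistance.
3. Check a paracellular marker on a few inserts. With Lucifer yellow, an apparent permeability below about 1 × 10⁻⁶ cm/s is a commonly used limit.
4. Measure resistance again after exposure, alongside buffer-only controls, to show that the test samples left the barrier intact.

The spare wells need no treatment, but change their medium gently at the wall, because a domed sheet tears and peels more easily. If that happens in an old plastic well, it says little about the inserts. A photograph of the domes is worth keeping as a reference for later batches and for anyone new to the line.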